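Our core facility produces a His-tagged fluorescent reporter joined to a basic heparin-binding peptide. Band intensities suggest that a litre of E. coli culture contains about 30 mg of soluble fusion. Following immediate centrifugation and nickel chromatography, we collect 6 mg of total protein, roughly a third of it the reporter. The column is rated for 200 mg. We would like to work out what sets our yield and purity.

Let S be soluble target, f the fraction captured and C the eluted contaminants. Yield is fS, and purity is fS/(fS + C). Here f is roughly 2/30, so poor capture would depress both. Cationic peptides may mask the tag, which faster loading would not correct. To raise f, mix unclarified lysate with sarkosyl at 0.2% for 15–18 hours at room temperature, clarify, load, and elute with 0.2% sarkosyl present. Dialysis should leave folded reporter. The mechanism is unproven, so check flow-through blots and fluorescence against an untreated portion.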